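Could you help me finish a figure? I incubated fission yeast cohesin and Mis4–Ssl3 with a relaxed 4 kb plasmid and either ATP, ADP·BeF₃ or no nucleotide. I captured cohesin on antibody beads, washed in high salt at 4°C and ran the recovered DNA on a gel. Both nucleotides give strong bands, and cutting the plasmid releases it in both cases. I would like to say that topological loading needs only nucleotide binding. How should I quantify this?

Your bands can arise from two states. One is fully loaded cohesin. The other is a gripping intermediate, formed without hydrolysis, that encloses DNA between the loader and Smc3. Both retain circles in cold salt and release linear DNA, so your entire analog signal could be intermediate. Repeat the experiment with a long, warm salt incubation, which removes the intermediate and largely spares loaded cohesin.

1. Stop in cold 750 mM NaCl buffer and capture at 4°C, omitting nucleotide and analog from now on.
2. Wash cold, once at 750 mM and three times at 500 mM NaCl.
3. Split every sample in 500 mM NaCl. **Hold half at 32°C for 60 minutes** and half on ice.
4. Save the supernatants, wash in cold high salt, rinse in 100 mM NaCl and elute.

Completed loading is twice the warm half's DNA divided by total input, compared with the no-nucleotide background. Report the iced value as total salt-resistant entrapment.

Expect the ATP signal to persist and the analog signal to approach background. Confirm that cohesin stays on the beads, released DNA is intact, and linearization frees the surviving DNA.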